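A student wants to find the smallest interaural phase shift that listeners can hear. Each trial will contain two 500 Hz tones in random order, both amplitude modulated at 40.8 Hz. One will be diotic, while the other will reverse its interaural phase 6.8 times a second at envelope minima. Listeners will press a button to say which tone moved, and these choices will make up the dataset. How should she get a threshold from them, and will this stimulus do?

Most people would keep the stimulus and fit percent correct against phase shift. Following how each answer arises shows that this is sound.

Suppose each tone evokes an internal impression of movement with Gaussian noise of unit variance. Its mean is zero for the diotic tone and d′ for the reversing one, and the listener picks the larger impression. With independent noise, the difference has mean d′ and variance 2, so

P(correct) = Φ(d′/√2),

where Φ is the standard normal cumulative distribution. Setting d′ = 1 gives about 76% correct.

These rates would need a second look in an EEG experiment that required matching envelope responses. There, 6.8 Hz reversals make the measured 40.8 Hz response larger on average than the diotic one, and modulating at 81.6 Hz leaves no detectable difference. Her data, however, are button presses, and no measured neural amplitude enters the formula.

She should keep 40.8 Hz, test a range of phase shifts, fit a psychometric curve rising from 50%, and take its 76% point as the threshold.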